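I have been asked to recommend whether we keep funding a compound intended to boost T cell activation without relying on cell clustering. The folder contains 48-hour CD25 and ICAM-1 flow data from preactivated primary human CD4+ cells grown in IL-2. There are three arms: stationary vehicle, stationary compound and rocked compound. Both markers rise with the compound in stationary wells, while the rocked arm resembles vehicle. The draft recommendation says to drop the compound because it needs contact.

Signing that draft could discard a compound that works. Rocking alone can pull CD25 and ICAM-1 down in activated cells, IL-2 notwithstanding. A real increase from that lower starting point could land right at the stationary vehicle level. Without rocked vehicle wells, I cannot distinguish this from no response.

I will request all four arms together, drawn from one activation per donor, with plate type, density and volume matched. We need live-singlet intensities at plating and at 48 hours, plus evidence that rocking disperses clusters without killing cells.

First I will examine log2(rocked vehicle / stationary vehicle), which I expect to be negative. The evidence is sparse and varies by laboratory, so a pilot must check this, and its mean and spread will guide donor numbers.

The funding decision then rests on log2(compound / vehicle), worked out separately under each condition and paired by donor. Comparable increases would remove the stated reason for dropping it. A weaker rocked response would call for LFA-1 blockade in stationary wells before I blamed contact. Until then, I recommend deferring the decision.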